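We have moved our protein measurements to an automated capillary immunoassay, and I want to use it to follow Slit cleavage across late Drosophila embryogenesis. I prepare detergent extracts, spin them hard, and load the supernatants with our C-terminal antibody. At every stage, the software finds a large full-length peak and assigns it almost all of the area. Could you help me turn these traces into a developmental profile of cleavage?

A capillary, like a blot, sees only what you extract. Peak areas will understate cleavage if the fragment stays behind, so establish recovery first.

Inspect the traces around both 40 and 80 kDa, remembering that apparent sizes can shift in capillaries. On blots, some labs see the larger form without collagenase, while others see little until digestion reveals the smaller. Nobody knows why, so test your own samples. Run an N-terminal antibody too, because its roughly 150 kDa fragment indicates cleavage independently.

If the C-terminal fragment is still missing, blot a hot SDS extract of the pellet and the medium from gently dissociated embryos. Suspend washed cells from about 75 embryos in 20 µL of PBS and add 2 µL of 10 mg/mL type VII collagenase, omitting it from a matched tube. After 20 minutes at room temperature, spin at 4,000 × g for seven minutes and assay both fractions. Enzyme-dependent release fits matrix retention if collagenase does not produce the fragment from soluble Slit.

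Plot fragment / (fragment + full-length) only where both forms are comparably recovered and detected.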